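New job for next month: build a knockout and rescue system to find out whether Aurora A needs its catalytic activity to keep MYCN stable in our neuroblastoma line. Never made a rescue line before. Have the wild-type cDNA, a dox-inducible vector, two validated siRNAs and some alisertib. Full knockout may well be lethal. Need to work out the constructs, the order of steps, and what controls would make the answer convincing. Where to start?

I'll start with siRNA knockdown plus inducible, siRNA-resistant rescue, which avoids having to keep a knockout alive. Cloning comes first, since it sets the schedule.

I need four constructs, with the same small tag on each insert and five or six silent changes in each siRNA site (unnecessary if they target UTRs absent from my cDNA).

- Wild type shows that rescue works.
- D274N is my main kinase-dead mutant.
- K162R is a second, in case one mutation disturbs folding or MYCN binding.
- Empty vector controls for dox.

Then I'll work in this order.

- While cloning, I'll confirm that both siRNAs lower MYCN at 24, 48 and 72 hours, and pick the earliest clear time point.
- Assuming the vector is lentiviral, I'll transduce at an MOI near 0.3 and select pools in tetracycline-free serum.
- I'll titrate dox from 10 to 1,000 ng/mL to match endogenous levels in each line, since excess dead kinase can act as a dominant negative.
- I'll induce at transfection and compare control and both siRNAs, with and without dox, in three independent runs.
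- I'll measure MYCN half-life with 50 µg/mL cycloheximide at 0, 15, 30, 60 and 90 minutes.

To be convincing, I need MYCN mRNA measurements, recovery with MG132 (10 µM, four hours), and DNA profiles, because mitotic arrest itself changes MYCN turnover. Phospho-T288 in nocodazole-treated cells will check activity, and co-IP will check that the mutants still bind MYCN.

If wild type and both mutants rescue, activity is dispensable, which is what published work predicts. If only wild type rescues and the mutants still bind, activity matters. If wild type fails, I can't interpret the mutants.

Alisertib is only supporting evidence, since it also alters Aurora A's conformation and can weaken MYCN binding. If knockdown is too shallow, I'll knock out the endogenous gene with guide-resistant wild type switched on, or use a degron for acute removal.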